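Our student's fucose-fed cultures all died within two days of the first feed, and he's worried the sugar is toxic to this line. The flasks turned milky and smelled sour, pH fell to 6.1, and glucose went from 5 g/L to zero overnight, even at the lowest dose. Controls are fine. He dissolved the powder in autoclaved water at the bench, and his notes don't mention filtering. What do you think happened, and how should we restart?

This is almost certainly bacterial contamination from the fucose stock. Milky, sour cultures that exhaust their glucose overnight indicate microbial growth, and even the lowest dose would inoculate a flask. Autoclaved water doesn't sterilize the powder, so he has no reason yet to blame the sugar.

I'd restart this way:

- If you want confirmation, incubate a little old stock in antibiotic-free medium at 37°C for one or two days beside a medium-only control, away from your cultures. If it stays clear, test anything else used only for the fed flasks.
- Disinfect and discard the affected cultures, remaining stock and any medium that shared pipettes with them. Clean the hood and incubator.
- Make fresh 0.5 M L-fucose (82 mg/mL), pass it through a sterile 0.22 µm filter in the hood, and freeze single-use aliquots at −20°C. The same powder should be fine.
- Incubate one aliquot in medium for three days to check it before use.
- Thaw a fresh vial and repeat the doses with a water-only feed control, skipping antibiotics, which can hide contamination.

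Watch his first preparation and feed, and write the filtration step into the protocol. It's an easy one to miss when the water is already labeled sterile.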